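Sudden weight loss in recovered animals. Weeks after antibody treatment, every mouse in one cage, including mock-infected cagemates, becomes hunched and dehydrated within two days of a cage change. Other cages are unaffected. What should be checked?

Check the water supply first, and do it now. Dehydration throughout one cage just after a change, including the mocks, most likely means they cannot drink. Look for a blocked or airlocked sipper, an empty or badly seated bottle, or a cage not fully docked onto its valve. Touch the tip to confirm flow, because a full bottle can deliver nothing.

Replace the water source, put gel and moistened chow on the floor, weigh everyone and call the vet about warmed subcutaneous fluids and humane endpoints. Eager drinking and weight recovery within a day would largely confirm it.

If water was flowing, check that food was provided and is reachable, then feel for wet bedding, since a leak chills mice quickly. Move them to a dry, warm cage, and check the airflow and whether the previous cage could have carried disinfectant residue. In males, look for bite wounds too.

If they haven't improved within a day, isolate the cage and arrange necropsy and testing for your study virus and colony pathogens, since mocks sharing a cage can acquire infection. Record the incident so these weights aren't mistaken for relapse, and add a water flow check at each change and the following morning.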